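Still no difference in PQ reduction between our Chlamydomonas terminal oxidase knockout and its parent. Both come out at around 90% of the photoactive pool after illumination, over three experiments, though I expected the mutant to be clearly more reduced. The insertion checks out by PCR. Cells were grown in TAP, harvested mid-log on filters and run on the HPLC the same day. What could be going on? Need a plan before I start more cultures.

Most likely your illumination is hiding the difference. Even modest light keeps the Chlamydomonas pool largely reduced, and the oxidase is far too slow to compete with PSII in strong light. Its effect shows best in darkness.

Before growing anything, compare your existing samples and references as plastoquinol over total PQ, since scaling to each strain's references can hide a difference. Treat the 90% as an index and keep any values above 100%. Minutes of light can reduce more PQ than a brief saturating reference does, probably through exchange with stored PQ.

Then I'd run one small experiment. Sample both strains in triplicate after 20 minutes of well-aerated darkness, after a fixed time in dim light of about 10 to 20 µmol photons per square metre per second, and at 10, 30 and 120 seconds after switching off your usual light. Expect a more reduced dark pool or slower reoxidation in the mutant. Give each strain its own oxidised and reduced references.

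If both stay reduced in darkness, suspect acetate and low oxygen. TAP-grown cells respire quickly, and an oxygen-starved parent behaves like a knockout. Load filters thinly, quench immediately, and switch to air-bubbled minimal medium if that isn't enough.

If both reoxidise equally well, look at the mutant. Chlamydomonas has two plastid terminal oxidases, and PTOX2 does most of the work, so a PTOX1 knockout may show little. PCR also confirms only the insertion, so check transcript or protein.

A fluorometer, if you have one, lets you compare dark-adapted induction curves on leftover culture and choose conditions before committing HPLC time.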